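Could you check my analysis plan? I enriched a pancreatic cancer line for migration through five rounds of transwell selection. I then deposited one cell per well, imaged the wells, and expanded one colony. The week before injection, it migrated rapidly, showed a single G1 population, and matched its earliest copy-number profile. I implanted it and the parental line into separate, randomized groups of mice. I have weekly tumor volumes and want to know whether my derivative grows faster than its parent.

Your derivative came from one imaged cell and was verified just before injection, so you can compare growth in the usual way.

Attribution becomes a problem when an enriched pool goes into animals uncloned. Parental-like cells left over from selection can then take over the tumors, even though the pool keeps its trait in culture. Your cloning step left those cells behind, and there is no need to measure subpopulation shares in every tumor to answer your question.

Plot each mouse's growth curve and report the fraction of animals that developed tumors in each group. If growth is roughly exponential, fit log volume against time, group and their interaction, allowing each mouse its own intercept and slope. The interaction estimates the difference in growth rate. Give its confidence interval, and account for any animals removed early.

You can attribute the result to this clone. A claim that migration itself changes growth would need further work, starting with independent clones, because any one clone may have unrelated peculiarities.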